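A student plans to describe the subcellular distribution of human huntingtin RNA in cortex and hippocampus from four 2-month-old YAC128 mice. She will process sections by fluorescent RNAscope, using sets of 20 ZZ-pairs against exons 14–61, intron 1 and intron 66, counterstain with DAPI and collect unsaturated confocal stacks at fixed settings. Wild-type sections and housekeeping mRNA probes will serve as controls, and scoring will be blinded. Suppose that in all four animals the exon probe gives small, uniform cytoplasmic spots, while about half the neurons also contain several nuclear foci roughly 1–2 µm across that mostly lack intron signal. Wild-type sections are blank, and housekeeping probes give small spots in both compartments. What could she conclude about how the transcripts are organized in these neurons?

Following the RNA from its source, it first appears at the transgene, where nascent transcripts could make a bright focus. However, transcription sites should carry intron signal and number only one or two per nucleus, so they poorly explain several mostly intron-negative foci. Splicing removes the introns, and the remaining message either stays in the nucleus or is exported. Short transcripts ending in intron 1 escape the exon probe, so her conclusion concerns the longer RNA.

Next come fixation, hybridization and amplification. Could twenty probe pairs inflate single molecules into large foci? The same probe gives small cytoplasmic spots in the same cells, and housekeeping spots remain small in nuclei. Amplification would have to enlarge only nuclear huntingtin signals severalfold, which is implausible. Unsaturated imaging excludes blooming, and blank wild-type sections argue against off-target binding.

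She can reasonably conclude that human huntingtin RNA occurs as dispersed cytoplasmic transcripts, probably single molecules, and, in about half the neurons, as nuclear clusters of largely spliced transcripts. That splicing inference rests on the two introns probed. Focus size will not give an exact molecule count, and these data do not establish whether the CAG expansion causes clustering or whether the clusters are harmful.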